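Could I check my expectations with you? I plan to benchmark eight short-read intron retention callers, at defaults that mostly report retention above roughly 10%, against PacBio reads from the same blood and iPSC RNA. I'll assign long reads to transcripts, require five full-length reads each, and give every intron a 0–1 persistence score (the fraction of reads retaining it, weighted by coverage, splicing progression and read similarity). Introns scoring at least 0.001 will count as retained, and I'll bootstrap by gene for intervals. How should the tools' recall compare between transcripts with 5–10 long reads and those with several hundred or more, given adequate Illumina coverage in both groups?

Recall depends on what enters your reference set, so consider the smallest retention each group can reveal. With 5–10 reads, one retaining read represents 10–20% of the sample. With 500 reads, it represents 0.2%. Your weighting will lower these scores somewhat, but a cutoff of 0.001 can still admit introns supported by just a few reads among hundreds.

The risk is that the deep group fills with introns retained at around 1%, including ordinary splicing intermediates, which the callers are set to ignore. This would be minor if most detectable retention exceeded 10%, but weak retention is generally much commoner than strong retention. Adequate Illumina coverage won't help, because a tool that correctly measures 1% still makes no call.

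The shallow group has some contamination too: an intron retained at 2% has roughly a 13% chance of appearing among seven reads. However, most weak events go unseen there and never count as misses, leaving that reference enriched for strong retention. Bootstrapping by gene preserves this difference.

You should therefore expect lower recall, probably substantially lower, in transcripts with hundreds of long reads, even if the tools perform identically in both groups. To compare them fairly, define positives by an unweighted retention fraction near the callers' 10% threshold, and downsample the deep transcripts to 5–10 reads before rebuilding the reference. If downsampling raises recall with the short-read calls unchanged, you have demonstrated the effect directly. Report the weaker events separately, with recall plotted against retention level.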